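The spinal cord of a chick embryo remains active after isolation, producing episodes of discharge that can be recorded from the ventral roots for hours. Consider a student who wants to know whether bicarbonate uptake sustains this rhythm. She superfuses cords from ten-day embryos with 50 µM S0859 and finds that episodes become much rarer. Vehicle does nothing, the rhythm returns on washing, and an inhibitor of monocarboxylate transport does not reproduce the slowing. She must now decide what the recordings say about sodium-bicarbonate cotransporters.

The important detail is the age of the tissue. In the embryonic cord, GABA depolarises neurons and helps drive spontaneous episodes, so a GABA-A antagonist can slow the rhythm. S0859 can act like such an antagonist. At 50 µM it can extinguish postsynaptic GABA-A responses in a few minutes while sparing glutamatergic currents.

None of the student's controls addresses this possibility. Receptor inhibition would be absent with vehicle, could reverse on washing, and need not involve monocarboxylate transport. Even finding acidification would leave the question open, since both actions can occur together.

Genetic knockdown is the better starting point for this question. To interpret the existing recordings, she should take four steps.

1. She should test the receptors in cords of the same age, using the same concentration and exposure. Focal 30 µM isoguvacine is applied before, during and after treatment, in tetrodotoxin. Spontaneous currents are unsuitable because they dwindle whenever the network falls quiet.
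2. She should separate conductance from driving force by recording in whole-cell mode at several voltages, with defined chloride and strong pH buffering. In a fit of I = g(V − E_GABA), changed gradients mainly move E_GABA, while receptor inhibition reduces g. The fraction blocked, 1 − g_drug/g_baseline, is compared with rundown in vehicle.
3. If g falls, she should find a gabazine concentration that lowers it equally and repeat the root recordings. Comparable slowing means that receptor inhibition could account for her observation.
4. She should reduce transporter expression and measure recovery from an acid load, without assuming that resting pH or chloride has changed. A drug effect that survives complete deletion does not require that isoform, although others may contribute.

The block is thinly documented, and its potency in intact cord is unknown. Its independence from transport inhibition is also unproven. Cotransporters may well support the rhythm, but she can claim this only when a manipulation that preserves GABA-A conductance also slows it. Meanwhile, she should report the slowing and state that the two explanations remain unseparated.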